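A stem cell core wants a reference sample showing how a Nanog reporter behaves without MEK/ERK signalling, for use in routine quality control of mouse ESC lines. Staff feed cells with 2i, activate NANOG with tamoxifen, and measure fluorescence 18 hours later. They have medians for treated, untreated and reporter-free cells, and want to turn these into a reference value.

Start with what produces a median. After background subtraction, untreated cells give a medium-specific baseline U. Activation removes a fraction R, leaving I = U(1 − R). Hence R = 1 − I/U, with both measured in the same medium.

Fluorescence reflects many hours of transcription, so R represents ERK-free behaviour only if ERK stays off throughout. In 2i, CHIR99021 brings phosphorylated ERK back from about hour 8, despite 1 µM PD0325901 and even without NANOG activation. That leaves roughly 18 − 8 = 10 hours of possible signalling, over half the assay.

It follows that the reference should omit CHIR99021. Use serum/LIF with 1 µM PD0325901 alone, which maintains suppression through 24 hours. Adapt for two passages, confirm NANOG activation, and measure R in at least three biological replicates alongside 2i and inhibitor-free cultures. Expect R to approach zero with PD0325901 alone while remaining substantial in 2i, probably through residual ERK.

The eight-hour figure is not universal, and findings vary among laboratories. Before adopting the reference, blot phosphorylated and total ERK across all 18 hours in each line.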